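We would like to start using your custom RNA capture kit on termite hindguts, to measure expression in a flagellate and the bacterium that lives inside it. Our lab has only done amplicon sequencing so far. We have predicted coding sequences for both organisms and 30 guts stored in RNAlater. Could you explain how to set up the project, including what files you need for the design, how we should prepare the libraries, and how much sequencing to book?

I'd pilot four guts with one panel covering both organisms, sequencing each library before and after capture to measure enrichment and bias.

- For the design, send a coding sequence FASTA for each organism, plus any genomes and GFF annotations. Include rRNA, termite and other gut microbial sequences so that cross-hybridizing probes can be excluded.
- Extract total RNA with bead beating and DNase treatment. Recover any sediment from the RNAlater, since ruptured guts spill flagellates.
- Split each extract. Use total RNA for the bacterium, whose messages poly(A) selection loses. Poly(A)-select the flagellate's share, since eukaryotic rRNA can survive capture and crowd out coding reads. This varies between systems, so pilot the flagellate both ways and compare coding and rRNA fractions, keeping reads that map to multiple places.
- Make stranded, random-primed libraries from 100 to 500 ng, with unique dual indexes and unique molecular identifiers to recognize PCR copies.
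- Pool about four libraries of one type with similar target abundance per capture, mixing experimental groups. Overnight hybridization near 65 °C and 10 to 14 subsequent PCR cycles are typical, but follow the kit protocol.
- Budget 20 million 150 bp read pairs per library, or 1.2 billion overall, plus the pilot controls. Adjust that to where gene detection plateaus in the pilot.

If single guts yield too little, use a low-input library kit, sequence one shared total RNA library more deeply, or pool within colonies, keeping at least three independent colonies per condition. Since RNA libraries are new to you, practice on spare guts or have a core facility make them. Finally, normalize each organism separately, so abundance changes don't masquerade as expression changes.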